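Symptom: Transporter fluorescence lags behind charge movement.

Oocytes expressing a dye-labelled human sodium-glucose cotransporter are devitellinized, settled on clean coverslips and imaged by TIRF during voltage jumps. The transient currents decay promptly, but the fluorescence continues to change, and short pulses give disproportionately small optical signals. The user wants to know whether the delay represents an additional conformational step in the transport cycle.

Likely cause: The imaged membrane has sealed against the coverslip and charges through a high resistance. The currents come mostly from membrane exposed to the bath, so they look normal.

Remedy: Support the membrane on a water-rich polymer layer that conducts ions yet fits within the roughly 100 nm evanescent field. High-molecular-weight polyethylenimine (PEI) serves this purpose, although polycations are better known as adhesives. Cover freshly cleaned glass for 30 minutes with PEI of molecular weight about 750,000, at about 8.6 mg/mL in recording saline. Wash extensively with saline, leave the chamber full and lower the peeled oocyte into place. Do not count on albumin, since preventing adhesion with a few nanometres of protein leaves little room for current.

Verification: Record di-8-ANEPPS step responses from the underside on coated and uncoated glass. Charging should be several times quicker than the fastest transporter transition of interest. Otherwise, adjust the coating or shrink the contact area. The layer's thickness and submillisecond performance are not established, so confirm rapid kinetics with cut-open voltage-clamp fluorimetry before proposing an extra step.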